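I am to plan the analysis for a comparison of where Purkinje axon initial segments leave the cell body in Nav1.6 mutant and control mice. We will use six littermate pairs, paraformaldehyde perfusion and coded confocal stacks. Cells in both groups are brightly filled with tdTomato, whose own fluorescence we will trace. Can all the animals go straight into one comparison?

Most people would worry about scorer bias, but the stacks are coded.

What catches my eye is that I am comparing groups in crosslinked tissue. Anything detected by binding can seem to be missing when its recognition site is covered. Nav1.6 staining has this weakness: a mutant deficit seen after paraformaldehyde, probably reflecting masking and faint signal, can go away with glyoxal and a better antibody. If I were counting channel-positive segments, I would need animals for that restaining, with the Kv1.2-positive pinceau as my landmark.

But masking needs a probe to exclude, and we have none. The tdTomato supplies its own light, and I am following the shape of a filled cell. Whether an antibody could reach the channel never enters the measurement.

So I will keep the paraformaldehyde and use all six pairs. I will trace the axon origins, summarise them for each mouse, and compare genotypes with animals as the replicates.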